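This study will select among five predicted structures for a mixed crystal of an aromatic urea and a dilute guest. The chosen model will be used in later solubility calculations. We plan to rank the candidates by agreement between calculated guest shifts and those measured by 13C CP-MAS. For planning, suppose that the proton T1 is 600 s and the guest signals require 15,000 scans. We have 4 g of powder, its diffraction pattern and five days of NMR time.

The repetition rate of CP-MAS is set by proton relaxation, with the best sensitivity at a delay of about 1.3 times T1. Untreated powder would need about 135 days. Stopping after five would leave the guest shifts too uncertain to rank the models.

We will therefore test dry ball-milling with CuCl2, which avoids regrowing the crystals with a dopant. It can reduce T1 by about three orders of magnitude in benzamide:nicotinamide without a detectable structural change. Support is thin and limited to a form that grinding favours. Our urea might respond weakly or convert, and conversion would have us choosing a model for the wrong solid.

1. We will reserve untreated powder and record its strong host signals as a reference.
2. We will mill two spare portions without solvent at 30 Hz for 30 minutes. One will contain 1.6 mol% anhydrous CuCl2 and be labelled as contaminated. The other will contain none, because milling alone may supply much of the effect.
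3. We will measure each proton T1, extending the delays to 3000 s to reveal any slowly relaxing fraction. The target is about 15 s or less, which allows acquisition in under three and a half days.
4. We will compare powder patterns, host shifts and linewidths with the reference. A changed pattern, new peaks or inadequate resolution will disqualify a portion.
5. We will acquire on a qualifying portion at 1.3 times its T1, omitting copper if possible, and rank the candidates by root-mean-square shift deviation.
6. If the ranking depends on conformer populations, we will confirm them independently. Matching diffraction excludes neither modest population changes nor a small amorphous fraction.

Structural change will prompt gentler milling, and persistently slow relaxation will prompt another loading or dopant. If no portion qualifies, we will seek more time for untreated material and postpone choosing a model.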